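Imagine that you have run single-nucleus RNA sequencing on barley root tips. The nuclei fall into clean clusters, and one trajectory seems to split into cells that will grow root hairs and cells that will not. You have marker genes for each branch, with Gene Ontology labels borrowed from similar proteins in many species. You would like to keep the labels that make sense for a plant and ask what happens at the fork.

These labels come from people doing separate jobs. Ontology editors define terms and restrict them to taxa, sometimes with animals in mind, while curators choose terms to describe experiments. Thus epidermis development has been marked as never occurring in green plants, while its descendant, epidermal cell fate specification, is curated for root genes. Prune that branch and you lose the very label your fork needs.

So work from the bottom. Gather the experimentally supported terms from all green plants, add those exclusive to plants, and climb to their ancestors, tracking where each came from. Now bring in the constraints and judge each clash by its annotations. Real plant processes stay, apparent predictions with manual evidence codes go, and you recalculate the ancestors.

What about a barley prediction outside your set? Walk up every path and stop at the first allowed term. Keep the old label on file, because the new ones are only hypotheses. Finally, account for lost experimental annotations and surviving animal terms, and look through the exclusions for overlooked plant functions.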